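More lectin-stained microglia in a treated rat brain culture can be misread as cell division. The lectin IB4 lights up these immune cells when they are round and activated, but can miss branched ones, so a change of shape raises the count.

Similarly, a negative lineage-marker PCR can be misread as excluding a Listeria isolate from a contamination trail. Some members of the very same clone simply lack the marker gene. Each test sees only some forms of its target.

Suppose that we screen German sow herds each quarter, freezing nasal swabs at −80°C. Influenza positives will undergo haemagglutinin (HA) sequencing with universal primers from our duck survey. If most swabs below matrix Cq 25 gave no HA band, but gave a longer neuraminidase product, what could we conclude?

The primers, like the lectin or marker assay, may recognise only part of the population. Swine HAs would then be the branched cells, present but uncounted. Blaming storage would waste usable samples, since the longer product argues against degradation.

Conclude only that HA remains untyped. Universal primers validated chiefly on avian viruses can miss most European swine positives, even strong ones, probably through poor fit. Another degenerate pair is a poor bet, whereas pooling raises cumulative yield from roughly 15% to 75%, on limited evidence.

1. Align current regional avian-like H1, human-like H1, pandemic H1 and H3 separately.
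2. Design one 180–230-base cleavage-site amplicon for each.
3. Pool at 0.2 µM per primer, retest the failures and sequence the products.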